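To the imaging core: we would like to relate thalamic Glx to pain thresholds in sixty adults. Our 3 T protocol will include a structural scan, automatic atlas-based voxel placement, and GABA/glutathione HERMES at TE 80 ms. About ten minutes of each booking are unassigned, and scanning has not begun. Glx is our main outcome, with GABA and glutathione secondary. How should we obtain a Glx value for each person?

Thank you for asking early. Inconsistent positioning by different operators is the common worry with a small, deep structure, but your automatic placement covers that. We would focus on the fact that your main outcome would be a by-product of a method tuned for other targets. By-products can be plainly visible and still be measured too erratically to tell individuals apart, which is exactly what a correlation needs.

At this echo time Glx is weakened, and it may be hard to disentangle from nearby signals, though that cause is unproven. Taking it from HERMES could therefore shuffle your participants and hide a real relationship with pain.

You might be drawn to the sum spectrum, which contains creatine and needs no subtraction. However, the GABA difference spectrum uses just as many transients. For creatine-scaled thalamic Glx in adults, expect coefficients of variation of roughly 43–70% from the sum, 28–42% from the difference and 15–26% from short-TE PRESS. The sum can also follow linewidth. Both HERMES estimates can rank people quite differently from PRESS, which rescaling cannot undo.

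Please spend the spare minutes on short-TE PRESS in the same voxel, and register it as primary. Keep the HERMES estimates separate and exploratory. Other centres have had mixed results, so before opening the pain scores, check all three for variability and correlation with linewidth, and include linewidth in your final model.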